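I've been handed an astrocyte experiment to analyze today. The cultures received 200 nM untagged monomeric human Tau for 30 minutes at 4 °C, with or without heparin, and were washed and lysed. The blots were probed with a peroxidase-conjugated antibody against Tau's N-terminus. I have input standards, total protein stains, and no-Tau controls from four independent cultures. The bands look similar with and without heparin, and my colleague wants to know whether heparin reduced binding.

The peroxidase reaches Tau's N-terminus only on the blot, after binding is over. I would worry if a bulky enzyme such as APEX2 had been fused there during incubation, since that can abolish surface binding, apparently by concealing a binding region. In that case I would want a C-terminal fusion tested alongside it. These astrocytes met untagged Tau, so there is no orientation to compare, and I can use routine densitometry.

I'll use the standards to confirm that the bands fall in the linear range, normalize each lane to total protein, and subtract the matching no-Tau control. Provided binding without heparin is clearly above background, I'll divide the heparin value by the value without heparin for each culture. Then I'll average the four log ratios and convert the mean and its confidence interval back to a ratio.

If the interval sits tightly around one, I'll report that heparin had little effect under these conditions, which is plausible for astrocytes. If it is wide, I'll say that a reduction remains possible.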